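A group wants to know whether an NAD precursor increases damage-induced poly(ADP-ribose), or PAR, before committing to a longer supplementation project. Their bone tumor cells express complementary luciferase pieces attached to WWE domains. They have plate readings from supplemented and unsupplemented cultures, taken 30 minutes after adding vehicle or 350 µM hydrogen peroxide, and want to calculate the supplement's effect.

The telling detail is 350 µM, far beyond the roughly 12.5–50 µM interval in which this reporter brightens with dose.

Light appears when PAR brings the pieces together and the assembled enzyme turns over luciferin. As a simple model, write L(d) = A(d) × Q(d), where d is dose, A is assembled enzyme and Q is light output per enzyme. Dividing by vehicle gives:

F(sensor) = [A(d)/A(0)] × [Q(d)/Q(0)].

High peroxide suppresses luminescence, possibly through oxidation, although the mechanism is unsettled. A shrinking second factor can cancel a growing first one, so the existing readings cannot isolate the supplement's effect on PAR.

In a matched R163A WWE mutant, PAR cannot drive assembly, leaving:

F(mutant) ≈ Q(d)/Q(0).

The sensor therefore tracks PAR where F(mutant) stays near 1. Repeat the experiment with both lines, with and without supplement, in twofold steps across 3–200 µM, since the ceiling is known from only one cell line. Compare sensor fold changes at a shared dose, probably 25 µM, where both sensor curves are rising and the mutant curves remain flat.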